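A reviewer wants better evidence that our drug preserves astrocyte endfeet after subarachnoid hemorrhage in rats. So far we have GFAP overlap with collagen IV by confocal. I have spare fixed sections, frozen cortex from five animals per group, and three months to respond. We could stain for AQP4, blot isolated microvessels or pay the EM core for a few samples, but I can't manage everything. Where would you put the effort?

I'd put the effort into AQP4 staining with an independent vessel label. It addresses the main weakness, which is that GFAP misses much of the endfoot and rises with gliosis, and it uses sections you already have.

1. Spend two weeks piloting AQP4 with RECA-1, collagen IV and GFAP, using different host species. Start AQP4 around 1:500 and check that the labels tolerate any collagen retrieval. In perfusion-fixed rat brain, collagen IV can miss heavily GFAP-wrapped segments even after pepsin, underestimating coverage, perhaps unequally between groups. Check for this in each group, and confirm that RECA-1 continues through those stretches.
2. Stain sham, vehicle and drug groups together, using three or four matched sections per rat and about five confocal stacks per section at fixed settings.
3. Outline vessels from RECA-1, then measure the percentage of vessel surface covered by AQP4 and the ratio of perivascular to parenchymal signal. Remeasure GFAP coverage on that outline too. Analyze blind, with the animal as your n.

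AQP4 can redistribute while endfeet remain attached, so describe the result as preserved perivascular AQP4 coverage and polarity. Adding ALDH1L1 or S100B on adjacent sections helps separate redistribution from endfoot loss.

EM becomes the better choice if the reviewer explicitly wants ultrastructure, swelling or detachment, and you have suitably fixed tissue, ideally with glutaraldehyde. Show the core what you have now, since frozen cortex won't do and routine sections may preserve membranes poorly. Three animals per group would provide useful supporting evidence.

I'd skip the microvessel blots, because endfeet shear off variably during isolation, and injury could change that recovery enough to mimic a drug effect.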